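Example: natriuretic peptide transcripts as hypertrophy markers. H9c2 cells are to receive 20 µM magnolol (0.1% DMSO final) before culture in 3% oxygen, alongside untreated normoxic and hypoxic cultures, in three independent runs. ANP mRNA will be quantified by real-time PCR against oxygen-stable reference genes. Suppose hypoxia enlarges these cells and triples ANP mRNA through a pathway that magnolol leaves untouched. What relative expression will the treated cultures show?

Let's set untreated normoxia to 1 and untreated hypoxia to 3. The reference genes hold steady with oxygen, so that ratio reflects ANP. Since magnolol leaves the responsible pathway alone, we need some other influence to move the treated cultures away from 3.

One candidate is the solvent, because only the treated cells receive DMSO. It can scavenge radicals and alter gene expression, so if it blunted the hypertrophic response, we might credit that to magnolol. How much would it have to do? To bring 3 down to 2, it would need to remove half of the induced increase. At 0.1%, or about 14 mM, DMSO is generally well tolerated by lines such as H9c2, and its substantial effects usually appear at several times that concentration. A small shift is possible, but halving the response is unlikely. Adding 0.1% DMSO to the comparison cultures would be a cheap refinement, though it doesn't change our prediction.

We might also ask whether magnolol lowers ANP separately by harming the cells. A dose of 20 µM is generally below overt toxicity, and normalizing to reference genes accounts for modest differences in cell number, so we have little reason to expect a large distortion.

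We should therefore see about threefold ANP expression relative to normoxia, or about 1.0 relative to untreated hypoxia. That corresponds to a ΔΔCt of roughly −1.6 against normoxia at full amplification efficiency. The treated cells should still enlarge, and we'd correctly conclude that magnolol doesn't suppress this response.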